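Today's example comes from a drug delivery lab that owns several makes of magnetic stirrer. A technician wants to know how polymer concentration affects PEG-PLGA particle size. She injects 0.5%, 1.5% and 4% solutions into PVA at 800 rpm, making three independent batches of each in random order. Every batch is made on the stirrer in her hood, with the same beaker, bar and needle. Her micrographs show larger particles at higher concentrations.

Before we accept that trend, recall when a comparison like this goes wrong. The stirred bath breaks up the droplets, and two stirrer models showing the same rpm can give mean diameters about a third apart. That estimate rests on slender evidence, but it is large enough to imitate a formulation effect. Had she given each concentration its own stirrer, neither matching dials, agreeing replicates nor a calculation from the 1/rpm rule would rescue her conclusion. She would need to repeat conditions across instruments.

Now look at where she worked. All nine batches came from the one stirrer in her hood, with the other hardware fixed. Whatever agitation that machine delivers at 800 rpm, there was no change of instrument to confuse with concentration. So we go ahead with the usual analysis.

First, she measures particles from every batch using the same imaging rules, aiming for at least 200 per formulation. She inspects their shape as she goes, since a diameter describes an irregular particle poorly.

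Second, she calculates a mean diameter for each batch and takes its logarithm. That gives her nine observations, because the independently prepared batch is the replicate.

Third, she fits log(mean diameter) = formulation, which is a one-way analysis of variance, and checks that the residual scatter is reasonably similar among groups. With only one stirrer, there is no stirrer term to estimate.

Fourth, she converts the differences between groups back into diameter ratios and reports them with confidence intervals, along with her equipment and speed.

If those intervals support the increase she sees, she can conclude that more polymer gives larger particles in this setup. She has no need to repeat the series on the lab's other stirrers to say so. She can choose the concentration closest to her target size and carry on.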